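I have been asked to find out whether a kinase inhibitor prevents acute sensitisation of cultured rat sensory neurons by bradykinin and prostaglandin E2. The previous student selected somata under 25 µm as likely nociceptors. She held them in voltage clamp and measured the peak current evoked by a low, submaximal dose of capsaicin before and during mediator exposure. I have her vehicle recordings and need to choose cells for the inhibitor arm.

Should I move to bigger cells? That matters when the readout is the least virtual sodium conductance permitting repetitive spiking. Small neurons already sit near that tipping point, so inflammation can lower their threshold very little.

Here, though, I am measuring a submaximal capsaicin current under voltage clamp. It has room to grow, and no spiking threshold limits it. Small neurons commonly express TRPV1, so they are the right population. I will keep her selection, divide each cell's current during exposure by its baseline, and compare inhibitor with vehicle on matched schedules to allow for desensitisation.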